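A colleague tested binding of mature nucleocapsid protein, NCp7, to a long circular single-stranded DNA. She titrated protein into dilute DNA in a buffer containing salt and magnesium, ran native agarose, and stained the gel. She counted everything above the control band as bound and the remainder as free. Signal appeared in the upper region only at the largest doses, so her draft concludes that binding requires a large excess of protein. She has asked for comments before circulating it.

The mobility of a long single strand depends on how tightly it is folded, as well as on its mass and charge. NCp7 bridges segments of the loose coil, and under these conditions it can shrink a circle enough to make it outrun naked DNA. Her "free" region may therefore contain saturated complexes. Her "bound" region probably measures aggregation, a separate and slower step in which compact particles fuse. I would revise the work as follows.

1. Rescore the uncropped image on both sides of the control band. A faster band indicates binding with compaction, a slower band suggests coating without strong compaction, and a trailing smear or well signal suggests aggregation. Judge unchanged bands against the whole series, and note any linear contaminant in the control.

2. State each lane's concentrations and ratio. Multiply DNA in ng/µL by three to estimate µM nucleotides, then divide by µM protein to obtain nucleotides per protein. The same ratio can give a smear when concentrated and a fast band when dilute.

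3. Repeat with 1 ng/µL circles, 100 mM NaCl and 1 mM magnesium at pH 7.4, for 30 minutes at 37 °C. Low salt, omitted magnesium, linear templates and longer incubation all favour aggregates.

4. Titrate through saturation, sampling closely around 0.3–0.4 µM protein, or roughly one per 8–10 nucleotides. Mobility should climb towards that point, with smearing once protein is in excess. Resolve the samples on 25 cm of 1% agarose in 0.5× TBE at 3 V/cm for 17–18 hours, and stain afterwards.

5. Test the assignment by setting up a smearing reaction with both partners diluted equally, which should favour the fast band. Confirm compact particles by light scattering or atomic force microscopy.

The claim that binding needs excess protein should wait for these checks. This behaviour is known mainly from one protein family on long circles, so any other protein will need its own titration.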